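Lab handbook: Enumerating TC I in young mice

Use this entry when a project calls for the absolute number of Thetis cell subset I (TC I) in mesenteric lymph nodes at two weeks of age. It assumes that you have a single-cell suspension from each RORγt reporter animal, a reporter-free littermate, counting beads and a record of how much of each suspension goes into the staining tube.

The customary Thetis gate demands RORγt signal before subsets are assigned. TC I are the dimmest subset, so that requirement discards roughly half of them.

1. Select live CD45+ singlets. Remove Siglec-F-high events and anything bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, to clear other lineages.
2. Retain CXCR6− events, which excludes lymphoid tissue inducer cells.
3. Take MHCII-high events with no RORγt condition. This step matters most, because it preserves the dim cells. RORγt-Cre fate mapping misses most of them too.
4. Score all NCAM1+ events as TC I, using a fluorescence-minus-one boundary. NCAM1 distinguishes them from conventional dendritic cells.
5. Calculate events × (beads added ÷ beads acquired) ÷ fraction stained, to account for the unmeasured sample.
6. Record each animal's total and both reporter fractions, taking the threshold from the reporter-free littermate. Almost universal positivity suggests that a RORγt gate remains upstream.

The evidence covers one reporter, age and site. Elsewhere, or during inflammation, first confirm the identity of reporter-negative cells, ideally by sorting and sequencing.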